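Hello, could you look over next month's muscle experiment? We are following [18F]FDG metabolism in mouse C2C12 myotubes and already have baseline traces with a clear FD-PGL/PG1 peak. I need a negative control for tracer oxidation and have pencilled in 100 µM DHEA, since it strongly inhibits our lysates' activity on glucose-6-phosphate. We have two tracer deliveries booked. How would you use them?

Your peak reflects tracer supply, FDG-6-phosphate oxidation and product clearance, none of which that assay measures. Consequently, DHEA or G6PDi-1 may increase both the peak and uptake, even when G6PD knockdown suppresses the peak and H6PD knockdown has little effect.

Beforehand, test lysates on FDG-6-phosphate with and without each drug. Spend delivery one on intact myotubes with each enzyme silenced separately, confirmed by blotting. Whichever knockdown lowers the peak becomes your negative control. Spend delivery two checking both drugs against vehicle, since experience elsewhere is mixed and muscle may differ.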